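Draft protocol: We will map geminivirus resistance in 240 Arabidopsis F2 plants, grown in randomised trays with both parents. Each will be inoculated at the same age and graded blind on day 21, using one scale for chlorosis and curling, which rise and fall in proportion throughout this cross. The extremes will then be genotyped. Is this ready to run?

Comments: A shared grade invites scrutiny, since merging unlike responses can hide an effect. Neurons firing at opposite points of a stimulus cycle, for example, seem unresponsive once their timings are averaged. Similarly, a lone transgene can sharply reduce chlorosis and virus while unaltered curling dominates the grade.

Such masking needs the symptoms to diverge. In your cross they move together, so the combined scale represents both and suits mapping. Proceed as drafted.

1. Inoculate the progeny and parents at the same age.
2. Give each plant one blind grade on day 21.
3. Genotype the healthiest and sickest plants, and look for markers that distinguish them.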